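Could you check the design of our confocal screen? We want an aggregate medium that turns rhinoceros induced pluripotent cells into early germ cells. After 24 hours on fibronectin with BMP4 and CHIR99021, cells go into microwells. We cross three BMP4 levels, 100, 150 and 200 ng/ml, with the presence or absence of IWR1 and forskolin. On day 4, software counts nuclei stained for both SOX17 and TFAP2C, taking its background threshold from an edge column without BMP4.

Move the wells without BMP4 into the design proper, because they could hold your best medium. A day of BMP4 plus a WNT agonist leaves some lines in a state where more BMP4 reduces germ cell formation. Your software would then learn real staining as background and erase it across the plate. A design starting at 100 ng/ml would also miss the optimum.

Change the levels to 0, 10, 50 and 200 ng/ml. Cross each with your additives, give all combinations equal replication, and randomize their positions. Leave the fibronectin step alone, since specification still relies on BMP signaling.

Take thresholds from undifferentiated cells stained in parallel, and check background in aggregates stained without primary antibodies. Lock those thresholds before comparing wells. Rank media by both the double-positive fraction and the double-positive count per aggregate, and judge IWR1 and forskolin at the winning BMP4 level. Verify NANOS3 expression in sister wells.

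This suppression has little evidence behind it so far, so rerun the dose series from a fresh passage before adopting a medium.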